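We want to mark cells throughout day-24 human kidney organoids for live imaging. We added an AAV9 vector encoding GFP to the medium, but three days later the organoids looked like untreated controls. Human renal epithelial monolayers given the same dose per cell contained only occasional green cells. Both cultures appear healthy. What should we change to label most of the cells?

Work from how a cell turns green. The vector must reach it, the capsid must deliver the genome, and GFP must accumulate. With each step conditional on the previous one:

Labelled fraction = P(access) × P(delivery) × P(detectable expression).

In a monolayer, access is close to one, so poor penetration cannot explain both failures. Holding cassette, dose and time constant while changing the capsid tests delivery. That term varies enormously in human renal monolayers: expect nearly all cells with AAV6, roughly a tenth with AAV2 and a few percent with AAV9. Smaller organoids would leave this bottleneck intact.

Therefore start with AAV6, alongside AAV2, your AAV9 and untreated wells. Count cells in spare cultures and add:

Volume (mL) = cells × 100,000 vector genomes (vg) per cell ÷ titre (vg/mL).

At 72 hours, measure GFP in live single cells by flow cytometry, gating on untreated cells. AAV6 should light up most of each organoid, but the evidence is limited and access may still matter there, so check the cores in sections.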